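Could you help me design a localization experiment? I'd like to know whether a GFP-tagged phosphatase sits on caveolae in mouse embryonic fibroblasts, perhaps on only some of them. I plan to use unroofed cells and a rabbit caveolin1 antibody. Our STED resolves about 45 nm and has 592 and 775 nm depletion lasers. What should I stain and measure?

Start by asking what else falls inside the region you will call a caveola. When two compartments are sampled as one, the contents of both get a single address, and ordinary controls may be blind to it. People measuring free cytosolic protein meet this when tiny vesicles remain in their supernatant, carrying cargo but lacking the standard contamination markers.

Your extra compartment is clathrin-coated membrane, which frequently borders caveolae. At your resolution, a phosphatase on its rim can appear caveolar in two colors and pass both randomization and uniform membrane controls. The percentage won't rescue you, because a clathrin protein and a real subset partner can each reach about 20%.

Use three colors in one sample. Label GFP with an Atto647N nanobody and caveolin1 with Alexa594, depleting both at 775 nm. Add mouse anti-clathrin heavy chain with Alexa488, depleted at 592 nm. Score individual caveolae for signal within 75 nm of the center, then group them by distance from clathrin. Try several cutoffs around 100–150 nm, since this safeguard is unvalidated. Call the phosphatase caveolar only if it remains on the distant ones and exceeds chance and a parallel dynamin2 reference.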